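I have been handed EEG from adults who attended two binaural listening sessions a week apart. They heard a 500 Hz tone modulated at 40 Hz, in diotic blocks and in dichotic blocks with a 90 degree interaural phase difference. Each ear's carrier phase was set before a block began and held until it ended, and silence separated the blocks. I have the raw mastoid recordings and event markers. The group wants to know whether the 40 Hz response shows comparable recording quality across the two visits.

Before using this peak as a quality check, I should ask whether another response could share its frequency. That happens when interaural phase switches periodically at envelope minima. The response to the switches has harmonics, one of which falls exactly at the modulation rate and may inflate a 40 Hz peak. In such a design, I would prefer modulation near 80 Hz, where those harmonics have largely faded.

Here, though, the phase was held throughout each block. There is no switch rate and therefore no series of switching harmonics. I can read the 40 Hz peak as the envelope response and run the ordinary analysis.

1. I will apply the same reference, filters and artifact threshold to both visits, and drop the first second of each block to exclude the onset response.
2. I will cut two-second epochs aligned to the envelope. Each holds 80 modulation cycles, which puts 40 Hz exactly on a frequency bin.
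3. I will reject contaminated epochs, log the proportion lost, and retain equal numbers per visit so that the noise estimates are comparable.
4. For each person, condition and visit, I will average the complex spectra and then take the magnitude at 40 Hz.
5. I will estimate noise from the mean power in ten bins on either side, and divide the power at 40 Hz by it to obtain a signal-to-noise ratio.
6. I will calculate paired differences between visits, with confidence intervals, comparing diotic with diotic and dichotic with dichotic.

If amplitudes, noise and rejection rates agree closely, I will report comparable quality. If they differ, I will look at electrode contact, movement and alertness, since drowsiness can reduce the 40 Hz response. Nothing in this design calls for a different modulation rate or new recordings.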